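A discharge ion source is meant to charge molecules gently so that they can be weighed intact. In very dry gas it breaks small ketones apart, probably through more energetic proton transfer, and reports fragments of its own making.

Heating with base is meant to join two amino esters through a sulfamide. It can also invert their stereocentres, probably by removing protons, giving unwanted isomers that weigh the same as the product. Each step does additional chemistry.

**Exercise**

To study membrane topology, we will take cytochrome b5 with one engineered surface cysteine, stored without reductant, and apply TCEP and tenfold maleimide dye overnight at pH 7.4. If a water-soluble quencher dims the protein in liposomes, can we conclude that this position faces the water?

**Solution**

A forcing step is being trusted to make one product, although such steps also alter less reactive groups. Overnight maleimide replaces dry gas or hot base, and labeled lysines replace fragments or isomers. Quenching at those lysines could make a membrane-shielded position look exposed.

The conclusion must wait. The cysteine may be locked in a disulfide dimer that TCEP fails to open. Treat with 10 mM DTT for 30 minutes and confirm monomer on a nonreducing gel. Desalt, then promptly label with fivefold dye for two hours. Because misplaced dye can pass even a binding assay, establish the site by peptide mapping before interpreting any quenching.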